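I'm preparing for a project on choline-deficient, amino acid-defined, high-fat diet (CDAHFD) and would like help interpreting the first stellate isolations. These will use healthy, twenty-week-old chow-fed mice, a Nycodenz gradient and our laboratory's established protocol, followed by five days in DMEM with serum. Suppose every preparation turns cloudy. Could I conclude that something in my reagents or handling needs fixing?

When a failure repeats with every specimen, it is sensible to ask whether the specimens carry it in, because no care at the bench excludes bacteria already inside tissue. CDAHFD livers probably acquire them from the gut, which is why those isolations need antibiotics in all buffers from digestion onward. They also yield fragile, green-autofluorescent cells that seem stellate and remain rich in droplets despite fibrosis.

That explanation depends on diseased donors, however, and yours will be healthy animals on chow. Such livers give clean cultures without antibiotics when technique is sound.

So yes, take the ordinary reading. Confirm microbes under the microscope, incubate samples of each solution and the medium, and replace any that show growth. Clean the perfusion tubing, sterilise the instruments, review your dissection, and repeat the established protocol unchanged.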